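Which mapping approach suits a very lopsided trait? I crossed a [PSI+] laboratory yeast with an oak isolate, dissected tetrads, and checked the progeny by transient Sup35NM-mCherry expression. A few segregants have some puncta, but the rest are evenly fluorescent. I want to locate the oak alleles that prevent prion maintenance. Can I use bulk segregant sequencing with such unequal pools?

Redo the phenotyping before pooling anything. Segregants that retain [PSI+] will usually appear evenly fluorescent with Sup35NM-mCherry, likely because clipped, soluble pieces of the reporter keep shining. Your larger pool may therefore be full of carriers, and any mapping peak could be unrelated to maintenance.

Image the progeny again using a GFP or TagRFP-T fusion to Sup35NM, with your [PSI+] parent and a [psi-][pin-] control treated identically. Assign loss only if that construct produces clear puncta in the parent. Confirm the assignments biochemically, then see whether a trait remains to map.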